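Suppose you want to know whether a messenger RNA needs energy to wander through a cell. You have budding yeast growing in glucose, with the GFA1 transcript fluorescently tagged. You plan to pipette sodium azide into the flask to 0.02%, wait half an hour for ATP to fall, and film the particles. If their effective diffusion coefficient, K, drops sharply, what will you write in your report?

Writing "ATP drives this motion" would credit ATP with a number that depends on your handling. In glucose-grown budding yeast, directly added azide slows GFA1 particles about twice as much as the same dose given in fresh glucose medium after a sugar-free wash. Unequal acidification inside the cells is a possible reason. So choose one delivery procedure, and put a control through it without azide. Calculate slowing as 1 − K(treated)/K(control). Then report exactly how the azide went in, and call your result azide-induced slowing, leaving the ATP claim out.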